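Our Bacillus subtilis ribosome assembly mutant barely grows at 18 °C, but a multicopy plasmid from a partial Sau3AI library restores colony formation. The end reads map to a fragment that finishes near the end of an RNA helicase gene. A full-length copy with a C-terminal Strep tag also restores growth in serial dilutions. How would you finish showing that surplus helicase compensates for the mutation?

You may not yet have tested normal helicase. If the fragment ends before the stop codon, the protein acquires a tail from the vector. A Strep tag could mimic that change and give a misleading confirmation.

Start by inspecting both junction reads for the native start and stop. Translate any frame that continues into the backbone, noting what the protein loses and gains.

Then do the decisive test. Clone the intact wild-type gene, with its own promoter and downstream region and no tag, into the same backbone. Plate it at 18 °C together with both rescuing plasmids and empty vector, all on the same agar. Similar rescue supports your dosage explanation.

Should it fail, reconstruct the library allele and compare it with full-length helicase bearing an unrelated tail, keeping the flanks identical. Rescue by both implicates a changed terminus. Rescue by the library allele alone calls for separating truncation from extension. If the reconstruction fails, reexamine the remaining insert.

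Nobody can give you reliable odds beforehand, so report whichever exact allele works.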